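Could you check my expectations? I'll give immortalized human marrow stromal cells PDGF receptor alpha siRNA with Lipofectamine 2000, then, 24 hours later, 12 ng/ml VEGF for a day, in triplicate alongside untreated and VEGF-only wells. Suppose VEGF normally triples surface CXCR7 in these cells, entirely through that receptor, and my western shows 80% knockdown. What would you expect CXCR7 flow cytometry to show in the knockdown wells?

The starting calculation separates basal from induced CXCR7. If untreated cells are set at 1 and VEGF raises them to 3, the receptor contributes 2 units. With 20% of the receptor remaining and a proportional response, 0.4 units survive, giving 1.4.

Suppose instead that flow showed nearly full induction despite a convincing western. One explanation would be timing, since a blot taken at harvest cannot show how much receptor remained when VEGF was added. That would matter greatly for a protein lasting days. PDGF receptor alpha generally turns over within hours, however, and siRNA usually depletes its message well within the first day. Much of the knockdown should therefore be established by 24 hours, with any lag raising the result modestly.

Another explanation invisible to the western would be spare receptors, with the remaining fifth still saturating downstream signalling. This requires a strong stimulus. VEGF at 12 ng/ml is roughly 0.3 nM and is a noncanonical ligand for this receptor, so a fivefold reserve is not the likeliest case.

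Finally, transfection itself could shift CXCR7, and neither untreated nor VEGF-only wells would reveal that. Lipofectamine can stress stromal cells, but it would have to roughly double the signal at 48 hours to conceal the expected suppression. A smaller shift is more plausible in healthy, live-gated cells, and non-targeting siRNA wells with and without VEGF would measure it.

The knockdown wells should therefore show a strongly blunted response, with background-corrected CXCR7 fluorescence roughly 1.4 times the untreated level, or about half the VEGF-only level. The exact value is approximate because signalling need not be linear. If the residual receptor is concentrated in cells that escaped transfection, most cells will sit near baseline with about a fifth fully induced, so the mean will be near 1.4 and the median closer to 1.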